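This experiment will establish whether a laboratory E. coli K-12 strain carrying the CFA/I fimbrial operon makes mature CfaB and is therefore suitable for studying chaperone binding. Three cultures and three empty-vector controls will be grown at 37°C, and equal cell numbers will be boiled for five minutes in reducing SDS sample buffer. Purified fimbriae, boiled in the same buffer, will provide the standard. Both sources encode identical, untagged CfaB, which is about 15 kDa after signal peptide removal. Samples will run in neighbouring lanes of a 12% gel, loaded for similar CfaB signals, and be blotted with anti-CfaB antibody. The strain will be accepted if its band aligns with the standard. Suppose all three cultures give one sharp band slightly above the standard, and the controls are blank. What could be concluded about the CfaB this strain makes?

The blank controls identify the band as a product of the operon, and its recognition by the antibody makes CfaB the clear assignment. Identical, untagged sequences exclude a designed size difference. Boiling both preparations in reducing SDS should remove differences in folding and assembly, while matched signals make overloading of CfaB itself unlikely.

An uncleaved signal peptide would add roughly 2 kDa and could produce the shift. Yet a single upper band would mean that essentially all detectable CfaB had escaped processing, although K-12 has working export machinery and signal peptidase. Heavy expression can saturate export, but that would more naturally give a mixture of precursor and mature protein. Complete failure is possible, though it needs better evidence than a small displacement.

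Would identical proteins necessarily align in these lanes? One lane contains a little purified protein, whereas the others contain the protein, lipopolysaccharide, nucleic acid and salts of whole cells. Matching the CfaB signal does nothing to match that background. On a conventional 12% gel, a 15 kDa protein runs towards the front, where size resolution is limited and abundant small molecules and lipopolysaccharide can disturb migration. All three cultures share this background, so their agreement cannot distinguish an artefact from a real size difference. The blank controls cannot either, since they contain no CfaB to be displaced. The acceptance rule could therefore reject a strain making perfectly mature protein.

The distinction can be made by adding purified fimbriae to empty-vector cells, at the same cell load, then boiling the mixture and running it beside the culture samples and the pure standard. If the added CfaB moves up to match the culture band, the background explains the shift. If it stays below, the difference belongs to the protein, and retained signal peptide becomes the leading explanation.

For now, the strain demonstrably makes CfaB, but its processing is unresolved. Mature protein seems somewhat more likely, and the strain should be kept until that one comparison is run.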